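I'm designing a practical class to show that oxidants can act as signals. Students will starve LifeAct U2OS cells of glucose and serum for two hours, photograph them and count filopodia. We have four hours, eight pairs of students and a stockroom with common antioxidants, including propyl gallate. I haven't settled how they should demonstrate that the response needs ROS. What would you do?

Your demonstration rests on taking a signal away, yet "ROS" covers several substances, and some scavengers merely trade one for the next. If the trade yields the active one, adding scavenger delivers more message.

Here the active one appears to be H₂O₂ outside the cells. Propyl gallate at 20 µM raises the starved filopodia count, probably because it behaves like superoxide dismutase and makes additional H₂O₂ from released superoxide. Students expecting a drop would go home believing that oxidants are irrelevant, or that they restrain filopodia.

Build the class around removing and supplying peroxide instead. Give each pair four dishes: fed, fed with 0.2 mM H₂O₂, starved, and starved with 60 µg/mL catalase. For starvation, rinse twice and use glucose-free DMEM with 20 mM HEPES and 5 mg/mL BSA. After two hours, peroxide should have induced filopodia and catalase should have suppressed them.

Offer propyl gallate as a puzzle, rehearsing it first because the size of its effect is not well established. Have students apply it to fed cells, starved cells and starved cells with catalase, with ethanol matched, and ask whether catalase erases the increase.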